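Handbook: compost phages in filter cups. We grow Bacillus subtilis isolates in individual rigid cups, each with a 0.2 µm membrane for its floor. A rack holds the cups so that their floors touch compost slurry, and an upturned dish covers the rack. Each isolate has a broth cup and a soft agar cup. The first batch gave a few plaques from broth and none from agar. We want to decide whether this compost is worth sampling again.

Calling this compost poor in phages would blame the sample for a possible fault in the cups. Loosely covered cups can lose liquid even while touching slurry, which lowers broth titres and can abolish recovery from agar.

1. Seed fresh broth and 0.5% agar cups, including 1 mM CaCl2 to support adsorption.
2. **Close every cup with adhesive PCR film, leaving no vent.** This matters most, because the slurry does not reliably replace lost liquid. Phages enter without evaporation pulling them in.
3. Press only on the rims, to protect the membranes.
4. Return the rack to the slurry in a lidded, Parafilm-wrapped box to limit drying, and shake gently at the host's growth temperature.
5. Compare starting and final volumes before plating. If a cup has lost liquid, repair its seal and repeat.

Aerobes can support enrichment under film, but the evidence on covers is narrow and comes from plates. Check your cups over a known phage at 10^6 PFU/mL. Cup titre divided by reservoir titre should approach one without bacteria and far exceed one with its host.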